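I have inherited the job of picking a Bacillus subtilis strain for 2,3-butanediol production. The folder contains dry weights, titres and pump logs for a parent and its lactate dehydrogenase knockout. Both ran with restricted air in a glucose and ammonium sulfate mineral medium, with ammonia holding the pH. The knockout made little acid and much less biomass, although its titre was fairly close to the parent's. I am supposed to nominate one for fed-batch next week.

My first instinct is to blame NAD+ regeneration, but these vessels were not fed alike, because less acid calls for less ammonia. In Corynebacterium glutamicum, urea can restore poor Δldh growth under similar conditions. It supplies CO2 as well as nitrogen, so an ammonium calculation cannot settle the matter. The evidence is thin, the mechanism is unproven, and I cannot assume it transfers to Bacillus.

I will keep the knockout if its titre divided by dry weight leads at a common time, since its absolute titre is respectable. Then I will replicate both strains with and without 5 g/L filter-sterilised urea, retaining ammonium sulfate and matching stirring, airflow and volume. I need acid on hand in case pH climbs.

I will follow ammonia delivery, residual ammonium, glucose and by-products. I must also check that urea disappears, because this organism may express little urease here. Separate ammonium and bicarbonate additions would get around that.

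If growth recovers, both strains go into fed-batch in that medium. Titre, yield and volumetric productivity will determine my nomination.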